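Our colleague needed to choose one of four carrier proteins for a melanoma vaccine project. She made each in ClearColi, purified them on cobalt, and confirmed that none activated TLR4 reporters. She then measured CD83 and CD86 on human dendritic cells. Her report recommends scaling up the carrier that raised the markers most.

The ranking may reflect bacterial contaminants that TLR4 reporters miss. Before choosing, she should mix each carrier with washed polymyxin B resin, starting with 200 µl per milligram for 8 hours at room temperature. This can strongly reduce such activity even in ClearColi preparations. She should then compare treated and untreated protein at matched concentrations on CD14-rich monocytic reporters, aiming for buffer-level signal at her working dose. Other reporters may barely respond despite detecting synthetic TLR2 ligands well. Because cleanup can be incomplete, the new ranking needs an identically processed empty-vector control.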